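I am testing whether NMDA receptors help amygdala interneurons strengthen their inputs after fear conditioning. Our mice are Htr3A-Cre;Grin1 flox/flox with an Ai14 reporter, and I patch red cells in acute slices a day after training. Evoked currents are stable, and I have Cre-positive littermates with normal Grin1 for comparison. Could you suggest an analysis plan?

Most people would average all red cells by genotype, but many may retain NMDA receptors. In hippocampal neurogliaform cells, expect this driver to leave only a quarter null and half with NMDA/AMPA ratios above 1, without improvement through three weeks, whereas Nkx2.1-Cre gives nearly complete loss. Evidence is limited, so calibrate your amygdala population.

In every cell, divide isolated NMDA current at +50 mV by AMPA current at −70 mV. Split mutants at the lowest matched control ratio, and compare affected cells with escapers from the same slices.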